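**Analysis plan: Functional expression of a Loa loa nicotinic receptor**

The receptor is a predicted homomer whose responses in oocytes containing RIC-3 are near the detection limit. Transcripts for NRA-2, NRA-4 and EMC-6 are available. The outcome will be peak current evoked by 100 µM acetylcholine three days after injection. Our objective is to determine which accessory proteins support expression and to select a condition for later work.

The primary comparisons will set receptor plus RIC-3 against that baseline with exactly one candidate added, using 12 to 15 oocytes per group, matched for batch, day and total RNA. NRA-2 and NRA-4 will count as separate candidates. We will not eliminate any protein because a mixture containing it failed, since pooling can erase individual rescue. Because the currents are noisy and prior evidence is limited, the leading addition must be confirmed in an independent batch. It will then become the comparator, and a combination will be selected only if it yields more current.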